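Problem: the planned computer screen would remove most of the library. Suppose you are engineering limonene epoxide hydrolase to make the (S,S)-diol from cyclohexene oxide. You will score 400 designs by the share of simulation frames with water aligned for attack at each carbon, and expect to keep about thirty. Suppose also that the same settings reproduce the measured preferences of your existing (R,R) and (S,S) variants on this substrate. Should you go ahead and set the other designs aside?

**What to notice.** Cyclohexene oxide is a small aliphatic epoxide, with no aromatic or other conjugating group on either reacting carbon. Your score is a near-attack conformation count, and substrates of this class are where it is reported to succeed with this hydrolase.

**When a deep cut would be a mistake.** The same enzyme behaves differently under this screen when the substrate is cis-stilbene oxide, whose reacting carbons each bear a phenyl ring. There, around half the predicted preferences are incorrect, further sampling brings no cure, and filtering loses wanted designs. Where counts fail against known variants, selection has to rest on assays, or on separately validated transition-state calculations followed by assays.

**Why your case is sound.** Your substrate lacks that warning feature. Your settings also reproduce variants of both preferences on the actual substrate, which always guessing the commoner product could never do. That is the check required before filtering in any system, and you have met it. A high rejection rate is not in itself a fault.

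**Procedure.**

1. Prepare the 400 designs just as you prepared the existing variants, with the same force field, protonation choices and substrate placement, so that the agreement applies to the protocol you are really using.
2. Simulate each for your established run length and number of starts.
3. Apply your existing distance and angle definitions, and sum the frames that qualify at each epoxide carbon.
4. Match each carbon to the diol it yields, and label each design with the enantiomer that has the greater sum.
5. Draw your thirty or so candidates from those labeled (S,S).
6. Express them and determine enantiomeric excess by chiral chromatography to learn how selective each one is.

**Decision.** This job needs no quantum chemical cluster models and no additional sampling. Run the screen as designed, set the remaining designs aside, and spend the bench time on the short list.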